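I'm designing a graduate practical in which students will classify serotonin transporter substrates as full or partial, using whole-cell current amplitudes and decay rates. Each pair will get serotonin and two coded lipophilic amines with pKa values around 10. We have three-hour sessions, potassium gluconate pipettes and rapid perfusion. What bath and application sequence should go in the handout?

Your unknowns have a way into the cell that bypasses the protein under study. Compounds like that can act from the wrong side and reappear during a wash, so the traces partly describe their travels.

These amines can cross uncharged, inhibit from within, and reactivate the transporter as they exit. Students could see a small, lingering current and call a full substrate partial. This hasn't held in every lab, so try your compounds before term.

Specify pH 5.5 with 10 mM MES for every bath, and pH 7.2 internally. Have students apply substrates for five seconds at −60 mV and normalize to 10 µM serotonin. That largely corrects amplitudes, but escaping amine can still rebind and lengthen decays. Have them follow five to ten times Km with buffer once, and once directly with 100 µM cocaine, exchanging within 100 ms. An apparently slow unknown may then match serotonin exactly, so grade the kinetics on the blocker traces.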